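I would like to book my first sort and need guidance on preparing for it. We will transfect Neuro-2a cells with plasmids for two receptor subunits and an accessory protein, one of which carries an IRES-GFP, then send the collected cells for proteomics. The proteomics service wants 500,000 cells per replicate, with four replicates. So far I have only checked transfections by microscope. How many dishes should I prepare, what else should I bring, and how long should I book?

First give the other two plasmids distinguishable reporters and sort triple positives, because many green cells may not express all three proteins.

Provisionally, plan three 10 cm dishes per replicate, twelve in total, and book six hours. Assuming 5 million cells per dish, 12% triple-positive and 50% recovery, that gives 900,000 per replicate. Measure that percentage on an analyser before booking, since it varies and IRES-GFP is often dim.

Bring:

1. Filtered cells on ice, at 5 million/mL in PBS with 1% BSA and 1 mM EDTA. Detach without trypsin to protect the receptors.
2. Untransfected cells, DAPI, single-plasmid transfections for compensation, and controls omitting each plasmid in turn for gating.
3. Low-binding collection tubes containing PBS, plus dry ice.

Request a 100 µm nozzle and collect 600,000 to 700,000 cells per replicate to cover losses. Wash thoroughly in protein-free PBS before freezing, because albumin swamps the proteomics.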